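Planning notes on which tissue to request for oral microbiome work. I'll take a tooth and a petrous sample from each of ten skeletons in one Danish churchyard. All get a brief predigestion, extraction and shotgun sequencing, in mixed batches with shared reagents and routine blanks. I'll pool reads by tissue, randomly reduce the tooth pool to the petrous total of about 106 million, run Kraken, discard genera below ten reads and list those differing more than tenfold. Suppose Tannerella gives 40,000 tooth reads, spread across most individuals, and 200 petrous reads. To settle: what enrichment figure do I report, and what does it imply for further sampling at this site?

At equal depth, 40,000 tooth reads and 200 petrous reads correspond to about 377 and 1.9 reads per million, a ratio of 200. The question is whether anything other than tissue could produce that gap.

Reagent and laboratory DNA need not cancel just because reagents are shared, since a fixed contaminant input takes a larger share of a low-yield extract. However, explaining this result would require roughly a 200-fold difference in input, consistently against the teeth, and a substantial source of Tannerella. This oral anaerobe is not a typical reagent contaminant, and such a source should show in the blanks. Mixed batches and its presence in most individuals also argue against an isolated accident.

The denominators differ too, because petrous bone often contains more human DNA, which dilutes its bacterial reads. As a rough illustration, 50% human DNA in petrous bone against 10% in teeth would contribute only 1.8-fold, far short of the twentyfold correction needed to reach the cutoff. For choosing a tissue, yield per total read is the useful measure anyway.

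Finally, the 200 petrous reads may largely be misclassified soil sequences or index misassignment. Such background could make up much of the small count while barely affecting the large one. Removing it would raise the ratio, so it limits the precision of the figure without threatening its direction.

The figure to report is about 200-fold enrichment of Tannerella-assigned reads in teeth relative to petrous bone, in pooled libraries at equal depth. It describes sequencing yield and does not establish absolute bacterial load or true presence in petrous bone. Teeth are the tissue to request for further oral microbiome work at this churchyard.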